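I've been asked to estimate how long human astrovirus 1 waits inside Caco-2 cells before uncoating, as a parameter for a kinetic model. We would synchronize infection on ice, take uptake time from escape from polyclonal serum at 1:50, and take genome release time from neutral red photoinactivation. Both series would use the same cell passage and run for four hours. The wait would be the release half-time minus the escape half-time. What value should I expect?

This is a difference between times obtained with two unrelated ways of halting a process. Each method can contribute its own offset, and unequal offsets don't cancel. They can even outweigh the gap being sought. Here light halts one series and serum the other, so any lateness due to the serum shortens my calculated wait.

In fact it should overwhelm it. Release is half complete at roughly 45 minutes, and half-escape from serum comes near 120. I should expect something like minus 75 minutes, as though the genome left before the particle entered. A monoclonal, at about an hour, would still give a negative answer. Perhaps strong antibody impedes particles that have started entering, but that is conjecture.

So I'll drop the subtraction. Our escape curve will be reported as a property of this virus, these cells and this serum procedure together, with no correction factor applied. For the model's uptake time, I'll propose a separate series, sampled both early and late, in which surface virus is inactivated chemically or enzymatically.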